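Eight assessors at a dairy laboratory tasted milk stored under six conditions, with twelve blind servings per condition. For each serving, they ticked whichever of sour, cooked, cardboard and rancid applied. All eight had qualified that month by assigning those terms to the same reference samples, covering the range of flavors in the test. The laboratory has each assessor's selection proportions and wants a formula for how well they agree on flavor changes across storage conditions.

Each tick arises when a sensation passes through an assessor's rule for naming it. If those rules differ, identical changes land under different words, and agreement must be sought in each person's distances between samples. Here, qualification on common references gives everyone the same rule, so the columns correspond and direct comparison is appropriate.

Write each proportion as p(condition, word) = baseline(word) + change(condition, word) + noise. Subtracting an assessor's mean for each word leaves change plus noise. Calculate Pearson's r across the 24 centered values for each pair of assessors, then average.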